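Rising tumour markers might seem to show that vessels on a chip benefit from ever more tumour-conditioned medium. Yet high proportions distort the networks until flow becomes unreliable, probably through overstimulation. About one-third gives a usable model.

Actin filaments propelled along curves by myosin also have an optimum. They close into rotating rings at moderate density, while heavier loading gives fewer, probably by stabilising straight streams. Both systems lose function when oversupplied.

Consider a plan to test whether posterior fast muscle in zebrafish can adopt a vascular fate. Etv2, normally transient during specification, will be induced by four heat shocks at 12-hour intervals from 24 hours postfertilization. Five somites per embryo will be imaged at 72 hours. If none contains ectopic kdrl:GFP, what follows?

A lone, intense treatment cannot distinguish failure to respond from a response driven past its peak. Pulse number matches the medium fraction or filament load, and green fibres match the working vessels or rings, although no common mechanism is implied. Competence would be underestimated, and the muscle wrongly declared committed.

Nothing about competence follows, because repeatedly inducing this transient factor eliminates the reporter even in responsive muscle. Expect robust ectopic signal after one shock and essentially none after four. Cultured human cells differ, and warrant testing days of continuous ETV2 with and without withdrawal. For these embryos, compare one, two and four shocks of 30 minutes at 38.5°C, keeping the starting and imaging ages fixed and including heated siblings without inducible Etv2.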